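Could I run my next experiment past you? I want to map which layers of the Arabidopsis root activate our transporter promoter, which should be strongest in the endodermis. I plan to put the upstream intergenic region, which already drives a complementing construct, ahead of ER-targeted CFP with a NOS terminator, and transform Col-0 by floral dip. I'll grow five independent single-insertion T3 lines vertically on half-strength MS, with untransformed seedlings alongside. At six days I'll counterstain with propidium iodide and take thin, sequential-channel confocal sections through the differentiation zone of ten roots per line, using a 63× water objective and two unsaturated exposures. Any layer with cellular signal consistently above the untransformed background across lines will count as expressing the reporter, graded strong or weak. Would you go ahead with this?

Since we want to assign signal to individual layers, let us ask whether anything could put fluorescence in the wrong one. Free fluorescent protein can move through plasmodesmata, which would make the neighbors of a bright endodermis look positive. ER targeting largely prevents that movement and gives a recognizable pattern around the nucleus and cell periphery. CFP may persist after transcription stops, but that mainly blurs timing, and we are scoring which layers express the reporter.

Propidium iodide also does more than outline cells. It enters damaged cells, and the Casparian strip blocks its passage into the stele in differentiated roots. We may therefore lose the inner outlines, but that boundary helps locate the endodermis, and CFP detection does not depend on the dye getting in. Sequential acquisition and well-separated emissions make bleed-through unlikely.

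Lignified xylem and Casparian strips can autofluoresce in the cyan channel, right where we expect signal. However, untransformed roots contain the same structures, and wall fluorescence looks different from ER. Light from a bright endodermis could also spill into the pericycle or cortex, which those controls would not reveal. Here the thin sections, water objective and two unsaturated exposures protect us, because we can distinguish a neighboring cell's own ER from a halo along a shared wall. Some dimming with depth is tolerable in a root this thin when we only grade signal as strong or weak.

As for the construct, nearby enhancers can impose their own patterns, but five independent lines address insertion effects. An enhancer within the T-DNA would be shared across lines, though nothing described points to one, and the NOS terminator is not an obvious source of layer specificity. Complementation supports the promoter fragment's biological relevance.

I would go ahead as planned. I am fairly confident that the risk of misassigning a layer is low, and that we will get a sound map of this promoter's reporter expression in the differentiation zone of six-day-old roots.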